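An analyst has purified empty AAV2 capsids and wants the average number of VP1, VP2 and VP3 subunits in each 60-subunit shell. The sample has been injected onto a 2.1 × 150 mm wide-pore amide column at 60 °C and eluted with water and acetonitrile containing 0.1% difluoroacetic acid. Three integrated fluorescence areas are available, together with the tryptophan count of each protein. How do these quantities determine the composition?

Intrinsic fluorescence comes mainly from tryptophan. A protein present in nᵢ copies with Wᵢ tryptophans therefore gives an area Aᵢ ≈ c nᵢWᵢ, where c is a shared constant. Requiring the copies to total 60 eliminates c:

nᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

This weighting lowers AAV2's VP1:VP2 ratio by around a fifth. A larger error can arise from assuming that each area belongs to one protein.

Suppose a net fraction f of VP1's signal falls in VP2's window. The measured areas become A₁′ = (1 − f)A₁ and A₂′ = A₂ + fA₁. Their ratio falls, while their sum and the VP3 area stay fixed. Since f is set by the separation, replicates reproduce it, and dividing by W cannot remove it.

Temperature influences f. Retention in amide-HILIC involves partitioning into a water-rich layer, which is considered exothermic. In ln k = −ΔH/(RT) + constant, a negative ΔH makes the retention factor k fall as T rises. For AAV2, this weaker retention comes with poorer VP1/VP2 separation. At 60 °C, the ratio can be roughly halved and the ranking reversed while three maxima survive. The analyst must therefore reduce f by cooling before applying the formula.

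1. Rerun at 25 °C, loading at 85% acetonitrile and eluting from 64.5% to 58.5% in 21 minutes at 0.1 mL/min. Allow for delayed elution.
2. Assign VP3, VP1 and VP2 in sequence. Measure separately any small peak between the first two, which is probably modified VP3.
3. Compare 25, 45 and 60 °C, looking for the constant-sum exchange derived above. Select on resolution, and verify recovery and carryover. The derivation does not locate an optimum, and experimental support is sparse.
4. Calculate nᵢ from the resolved areas.
5. Check against deconvoluted intact MS, pooling each protein's proteoform extracted ion areas and normalizing to 60. Agreement does not prove absolute composition.
6. If overlap remains and nothing independent is available, state only n₁ + n₂ and n₃.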